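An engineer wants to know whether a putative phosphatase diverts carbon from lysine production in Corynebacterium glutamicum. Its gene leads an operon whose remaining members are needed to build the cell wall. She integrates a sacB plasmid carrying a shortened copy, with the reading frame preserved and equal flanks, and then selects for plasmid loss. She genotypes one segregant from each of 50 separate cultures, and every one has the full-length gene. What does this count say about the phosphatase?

Most people would pick more colonies and eventually declare the gene essential. Following how the colonies arise shows why that falls short.

The plasmid leaves by recombination through either flank, so ideally half of the events produce mutants. If mutants are recovered with efficiency w relative to wild type, their expected share is f = w/(1 + w). The chance of seeing none among n independent segregants is (1 − f)^n. Setting this to 0.05 gives an upper bound near 3/n, here 6%. Thus w is probably small.

Now, a mutant must survive both the loss of the phosphatase and any change in the cell wall genes. The count cannot separate these requirements. An intact reading frame maintains translational coupling, but the deleted stretch may have contained a promoter or stabilized the RNA. We therefore need an allele that removes the target while supplying downstream transcription, and the steps follow from that need.

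1. Check which disruptions are tolerated at this locus in relatives, since they may share its expression signals.
2. Use the same flanks to replace the gene with a resistance cassette carrying its own promoter. Transcription must reach the wall genes, so orient it with the operon and include no terminator.
3. Those genes must also be translated, so preserve the next ribosome-binding site and start codon, including any overlap.
4. Counterselect with the cassette's antibiotic present, which removes the wild-type class. Unresolved integrants remain resistant, so verify loss of the vector and all intact target copies.
5. Retain the cassette, because excision would take its promoter away.

A verified mutant shows that the phosphatase is dispensable. If none appears, express the wall genes elsewhere and repeat. Promoter rescue is an inference with little direct support, so measure downstream RNA against the parent. Attribute a change in lysine yield to the phosphatase only if its gene alone, in trans, reverses it.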